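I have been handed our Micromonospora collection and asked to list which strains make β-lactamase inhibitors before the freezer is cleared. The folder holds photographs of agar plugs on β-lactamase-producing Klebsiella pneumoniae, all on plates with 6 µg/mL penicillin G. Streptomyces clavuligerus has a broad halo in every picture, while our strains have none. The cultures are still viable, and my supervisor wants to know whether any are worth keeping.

What would a modest producer look like in these photographs? It could well look blank. Partly inhibited enzyme can probably still dispose of that little penicillin, whereas a larger load would overwhelm it. The S. clavuligerus halo tells me only that abundant clavulanic acid is detectable, so I cannot discard anything yet.

I will pour matched plates at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of 60 mg/mL penicillin G per 100 mL of agar. I need a confluent lawn and inactive sterile plugs at the top dose. If growth thins, I will titrate to the highest dose that gives an even lawn. Since I do not know when these strains produce, I will sample several ages.

Clearing only at 60 suggests a weaker or scarcer inhibitor, while clearing without penicillin means an antibiotic. I will check methanol extracts of candidates for inhibition of nitrocefin hydrolysis.

Support for 60 is narrow and comes from Streptomyces, so it is just my starting point. Remaining blanks go down as "not detected," with medium, age and doses.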